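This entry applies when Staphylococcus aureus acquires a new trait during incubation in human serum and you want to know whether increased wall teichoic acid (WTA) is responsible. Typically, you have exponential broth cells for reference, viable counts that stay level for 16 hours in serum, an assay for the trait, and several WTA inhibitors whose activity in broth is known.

1. Treat separate serum cultures throughout with tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml). Both inhibit the first enzyme, TarO, and their agreement guards against tunicamycin's effect on peptidoglycan.
2. Do not rely on targocil alone. This export inhibitor can leave WTA elevated in serum even at 128 µg/ml, making a real contribution look absent.
3. Include broth and serum-only controls to define the rise, keeping to one serum batch.
4. Plate for survivors to exclude lethal doses. Level counts cannot demonstrate inhibition, because untreated cells are not growing either.
5. Measure the block directly, as this matters most. Extract WTA from equal cell numbers, quantify it by native electrophoresis with alcian blue, and assay its D-alanine enzymatically.
6. Calculate (inhibitor − broth)/(serum − broth) for both measurements. Unless both approach zero, change the dose or compound before assaying the trait.
7. Measure peptidoglycan by dry weight, since it could also explain the trait.
8. Revalidate for each strain and medium, because these starting doses have only narrow support.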